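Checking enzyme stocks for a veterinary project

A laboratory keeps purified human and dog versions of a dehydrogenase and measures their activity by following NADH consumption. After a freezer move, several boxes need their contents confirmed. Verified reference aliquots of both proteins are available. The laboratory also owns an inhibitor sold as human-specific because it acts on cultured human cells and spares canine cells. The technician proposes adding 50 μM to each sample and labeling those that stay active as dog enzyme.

The inhibitor's reputation was earned in cells, but these samples are purified proteins. Selectivity can be limited in an enzyme assay, so a high dose may suppress authentic dog enzyme and cause it to be mislabeled. FSP1 illustrates the risk: iFSP1 spares mouse cells, yet 30 μM can remove roughly two thirds of purified mouse activity. Whether the dog dehydrogenase behaves similarly must be measured.

First, titrate both references in the assay that will be used for the boxes, holding substrate concentrations fixed and staying within the inhibitor's solubility. Subtract blanks, divide by the solvent rate, and fit fraction remaining = 1/[1 + ([I]/IC50)^h], where h is the Hill slope.

Next, choose a test concentration near √(IC50 human × IC50 dog). This choice matters most, because it places the two enzymes on opposite sides of half inhibition.

Finally, set acceptance ranges from independent runs containing both references, and confirm that the ranges do not overlap. Resolve any doubtful sample by full titration or intact mass.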